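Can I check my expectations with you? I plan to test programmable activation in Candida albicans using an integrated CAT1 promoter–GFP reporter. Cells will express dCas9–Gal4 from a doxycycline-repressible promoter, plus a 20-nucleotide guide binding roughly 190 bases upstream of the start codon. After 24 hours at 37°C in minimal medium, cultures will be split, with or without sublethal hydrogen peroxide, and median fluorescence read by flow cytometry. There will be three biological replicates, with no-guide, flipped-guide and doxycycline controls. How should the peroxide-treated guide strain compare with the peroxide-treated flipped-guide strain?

Catalytically dead Cas9 binds where its guide directs without cutting, and the Gal4 activation domain recruits transcriptional machinery there. Peroxide induces CAT1 separately, largely through the transcription factor Cap1. A flipped guide that no longer matches the target leaves only this native response.

Could the bound complex get in Cap1's way? It covers only a few tens of bases, so it would have to sit on an indispensable regulatory element or block initiation, and cost more transcription than Gal4 adds. A site 190 bases before the start codon is probably upstream of the transcription start and leaves most of the promoter accessible, so a net loss is unlikely.

I therefore expect the peroxide-treated guide strain to have higher median fluorescence than the treated flipped-guide strain, with both above their untreated levels. The advantage will probably be modest, and its fold size may be smaller than without peroxide because the promoter is already induced. The flipped guide should resemble the no-guide control, and doxycycline should remove most of the extra signal while preserving peroxide induction.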